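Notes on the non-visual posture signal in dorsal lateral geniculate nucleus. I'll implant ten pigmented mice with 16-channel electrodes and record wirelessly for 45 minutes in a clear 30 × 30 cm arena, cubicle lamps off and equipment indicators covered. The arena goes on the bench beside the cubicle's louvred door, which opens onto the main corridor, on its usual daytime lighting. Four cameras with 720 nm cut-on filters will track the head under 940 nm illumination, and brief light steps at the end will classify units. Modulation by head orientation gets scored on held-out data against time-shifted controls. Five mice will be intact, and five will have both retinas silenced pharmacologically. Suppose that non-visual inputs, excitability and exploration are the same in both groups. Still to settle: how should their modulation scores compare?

Your score responds to anything that makes firing vary reliably with head orientation, including light reaching the eyes. A louvred door onto a lit corridor leaves a fixed, directional source beside a clear arena. Each turn or tilt of the head will change the retinal image, so intact mice could show orientation tuning even if no non-visual signal existed.

The leak would have to be near rod threshold to be harmless. Corridor light through slats is likely to be orders of magnitude above that, and the mice will dark-adapt during the session. Your cameras won't warn you, because their filters reject visible light. Held-out scoring and time shifts won't help either, since the visual response is reproducible and time-locked to movement.

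The 940 nm illumination is a much smaller concern. Mouse photopigments are extremely insensitive there, so ordinary tracking intensities should contribute little.

I therefore expect higher modulation scores in the intact mice, with the silenced group retaining only the non-visual component. The size of the gap depends on the leak, and it would not show that the posture signal needs the retina. Seal the louvres and door edges, or use a ventilated light-tight enclosure, then check from arena height with the infrared off, after 20 to 30 minutes of dark adaptation and ideally with a sensitive photometer. Use the final light steps to confirm that silencing lasted. Under your assumptions, the two groups should score alike once the arena is truly dark.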